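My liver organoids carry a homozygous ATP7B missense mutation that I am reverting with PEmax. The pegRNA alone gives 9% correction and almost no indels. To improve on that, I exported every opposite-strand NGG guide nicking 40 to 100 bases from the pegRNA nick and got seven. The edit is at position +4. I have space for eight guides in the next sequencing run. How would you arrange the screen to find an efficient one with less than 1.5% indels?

Your edit is at +4, but your search starts 40 bases out, so none of those guides can distinguish corrected from mutant DNA. Each risks nicking at the same time as the pegRNA and generating indels. Guides overlapping the edit, called PE3b, mostly postpone their nick until correction has happened.

Remove the distance minimum and allow NAG alongside NGG. Both changes matter, because the short stretch around an edit often lacks a suitable NGG, and the SpCas9 in PEmax can make weak use of NAG. Run this search on the opposite strand of the corrected allele.

Give your first slots to hits where correction creates the PAM or changes the protospacer, ideally within ten bases of the PAM. Choose NGG when selectivity looks equal, and complete the eight from your export.

Include untreated and pegRNA-only organoids, and replicate everything. NAG guides have little track record, and one changed base may discriminate imperfectly, so measure both correction and indels. Discard guides that reach 1.5% indels or add no correction, then rank the rest by correction divided by indels. If nothing survives, stay with the pegRNA alone.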